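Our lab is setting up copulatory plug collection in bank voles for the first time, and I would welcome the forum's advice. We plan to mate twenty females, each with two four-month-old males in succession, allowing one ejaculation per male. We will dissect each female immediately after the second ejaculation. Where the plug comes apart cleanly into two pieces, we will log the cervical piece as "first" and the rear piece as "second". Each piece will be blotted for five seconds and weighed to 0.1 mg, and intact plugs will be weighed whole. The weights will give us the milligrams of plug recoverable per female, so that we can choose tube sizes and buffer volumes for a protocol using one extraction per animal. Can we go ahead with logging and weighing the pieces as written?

The main thing that could mislead here is reading "first" and "second" as the male of origin. The second male might dislodge the first plug, push it aside or deposit material around it, and a single male's plug might itself come apart in two. A clean separation therefore would not establish who made each piece, nor would an intact plug establish that only one male contributed.

That uncertainty does not reach your result, though. With one extraction per animal, you need the combined mass from each female, which is the same whoever deposited the pieces. Even reversing every label would leave your tube sizes and buffer volumes unchanged.

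Loss of the first plug during the second mating would matter if you were measuring how much the males produce. You want what can be recovered after two matings, so any such loss properly belongs in your measurement. Immediate dissection also leaves little opportunity for further loss.

Blotting two pieces could remove slightly more fluid than blotting one, because more surface is exposed. With a fixed five-second blot, that is unlikely to change your choice of tube, and weighing to 0.1 mg is ample for the purpose. Twenty females should give a serviceable range, and because you also weigh intact plugs, you are not selecting only those that happen to split.

Yes, go ahead as written. I am confident that the totals per female will give you what you need to size the extraction, with "first" and "second" serving simply as names for the cervical and rear positions.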